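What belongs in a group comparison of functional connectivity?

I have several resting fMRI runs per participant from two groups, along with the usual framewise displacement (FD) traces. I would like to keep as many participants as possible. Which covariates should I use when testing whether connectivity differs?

The standard choice is mean FD, but groups with equal means can differ in movement's spikiness, spectrum and autocorrelation, which can also relate to connectivity.

Measure each trace's distribution (including mean, spread and skewness), wavelet frequency balance and Hurst persistence. Average these over runs, standardize across participants and extract principal components. Compare your groups on them and covary about five.

Then test whether the features still predict residual connectivity, using partial least squares with permutations, and add components until they stop. Report both adjustments, since the fuller one can remove real effects too.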